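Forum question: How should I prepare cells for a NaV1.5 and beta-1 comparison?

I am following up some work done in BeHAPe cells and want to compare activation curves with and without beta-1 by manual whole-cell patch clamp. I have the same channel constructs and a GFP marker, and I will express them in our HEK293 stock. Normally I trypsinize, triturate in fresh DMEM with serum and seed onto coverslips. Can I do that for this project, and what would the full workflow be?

Best answer: Yes, use your normal preparation, because your host cells are HEK293.

Special handling becomes necessary when you patch BeHAPe cells themselves. Fresh medium and pipetting shear make their membranes bleb, sometimes so badly that gigaohm seals will not form. They are therefore lifted with Versene the day before recording, kept in conditioned medium started over a week ahead, dispersed through 10 µm mesh and used within about 30 minutes in the bath. That fragility probably reflects an off-target mutation in the line. It does not travel with the plasmids, so you have no reason to wait for conditioned medium.

Here is the workflow for your cells.

1. Transfect healthy, subconfluent cultures in parallel. Give one the channel, GFP and beta-1, and give the other the channel, GFP and enough empty vector to match the total DNA.
2. About a day later, trypsinize briefly and stop the digestion with fresh medium containing serum.
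3. Triturate until the cells separate, avoiding bubbles.
4. Seed sparsely onto your usual coverslips and let the cells attach. You want isolated cells, since coupled neighbors spoil voltage control.
5. Record roughly 24–48 hours after transfection. Transfer a coverslip to the bath and choose smooth, moderately green cells.
6. Form a gigaohm seal, break in and compensate the series resistance. Reject cells whose currents are too large to clamp well.
7. Run the voltage steps at a consistent time after break-in, because NaV1.5 gating drifts during whole-cell recording. Alternate between the two groups and repeat with independent transfections.

Convert each peak current to conductance with G = I/(V − Vrev), normalize it and fit a Boltzmann curve for each cell. When you compare midpoints, remember that HEK293 cells can express their own beta-family proteins, so your control means no added beta-1.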